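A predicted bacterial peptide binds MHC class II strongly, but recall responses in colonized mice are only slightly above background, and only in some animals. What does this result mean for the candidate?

The candidate is still plausible but unconfirmed. Strong binding doesn't show that the bacterium makes enough protein, that processing releases the peptide, or that T cells respond. I'd consider these explanations, in order:

1. The response is real but poorly detected. Commensal-specific cells are rare, local and often regulatory or follicular helper cells that make little IFN-γ. Test the colonized tissue and its draining nodes using activation markers or tetramer enrichment.

2. The peptide is a minor epitope or isn't naturally presented, and the signal is noise. Compare against uncolonized mice and an irrelevant peptide, with a threshold set beforehand.

3. Exposure varies between animals. Check whether responses track bacterial load or cage, and confirm that your strain encodes the peptide.

The most useful next experiment is to immunize three to five uncolonized mice with 100 µg peptide and 25 µg LPS in incomplete Freund's adjuvant. This expands cells that bacterial priming can leave too rare to detect. Around day 12, restimulate their CD4 cells in an IFN-γ ELISpot with antigen-presenting cells plus peptide, whole killed bacteria, unrelated bacteria or no antigen.

A specific response to both peptide and bacterium, above that in adjuvant-only mice, supports natural processing and justifies making a tetramer to test whether colonization primes these cells. A peptide-only response, however strong, suggests poor processing or low expression in culture, which recombinant protein can help distinguish. Also check whether the peptide lies in a cleaved signal sequence. If neither recall works, or tetramer-positive cells are no more expanded in colonized mice than in controls, move to other candidates.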